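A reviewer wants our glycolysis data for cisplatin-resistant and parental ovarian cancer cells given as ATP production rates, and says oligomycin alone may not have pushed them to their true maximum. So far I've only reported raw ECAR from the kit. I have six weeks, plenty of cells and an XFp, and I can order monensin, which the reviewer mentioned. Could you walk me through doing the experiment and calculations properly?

Order monensin and spend two weeks optimizing density and dose (try 5 to 40 µM). Use bicarbonate-free HEPES medium with 10 mM glucose, measuring its buffer factor by HCl titration.

Run three wells per line plus two blanks on four separate days. Inject oligomycin (1.5 µM), rotenone/antimycin (0.5 µM each), then monensin, and normalize to cell counts. A further glucose-dependent rise with monensin shows that oligomycin underestimated capacity. Add a matched glutamine-only plate each day, since even sugar-free cells can acidify after these drugs, possibly inflating capacity.

Convert ECAR to proton efflux rate (PER) in Wave using your buffer factor. Glycolytic ATP production is approximately PER minus respiratory acidification, which is mitochondrial OCR (total minus post-rotenone/antimycin) times Agilent's XFp CO2 contribution factor. Mitochondrial ATP production is oligomycin-sensitive OCR × 2 × 2.75, the assumed P/O ratio.

Report both basal rates, plus glycolytic rates after oligomycin and monensin, in pmol ATP/min per 1,000 cells. Show the sugar-free floor alongside, and whether the monensin comparison survives subtracting it, though subtraction isn't a validated correction.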